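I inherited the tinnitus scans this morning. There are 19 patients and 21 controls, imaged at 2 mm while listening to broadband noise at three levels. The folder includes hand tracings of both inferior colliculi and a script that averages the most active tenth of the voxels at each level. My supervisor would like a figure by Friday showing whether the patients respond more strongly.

My worry is how little tissue that script samples. An atlas colliculus contains roughly 30 voxels, so a tenth means three. A roomier tracing could supply entirely different winners, perhaps more often in patients. I could plot an increase that disappears under another boundary.

I need atlas masks alongside the tracings, which must be redone if the tracer knew the diagnoses. Before looking, I'll declare the atlas with fixed voxels primary.

Within each mask, I'll take the top 10% by each level's t-statistic, then by one F-test across levels. Only the latter keeps voxels constant for comparing levels. I'll add whole-mask averages too. Every amplitude will be 100 × mean coefficient / mean baseline in those voxels.

Swapping mask and selection together would hide which mattered, so I'll change them singly, with identical people and model. Above all, I'll compare traced-minus-atlas amplitudes between groups, since a lost p-value proves no interaction.

The evidence behind my worry is slim, so our data must decide. Friday's figure gets every group difference with its confidence interval. If outlines disagree, the caption says "method-dependent."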